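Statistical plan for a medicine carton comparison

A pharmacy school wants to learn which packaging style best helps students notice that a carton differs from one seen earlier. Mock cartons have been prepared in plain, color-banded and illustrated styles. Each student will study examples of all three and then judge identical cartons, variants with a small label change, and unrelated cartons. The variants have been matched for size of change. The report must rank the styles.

The ranking will rest on explicit reports of resemblance. Students will receive the same written definitions of three answers: "old" means exactly as studied, "similar" means like a studied carton but changed, and "new" means unrelated to anything studied. Merely counting variants rejected in an old/new test could flatter the least memorable style, because a student who fails to recall a carton also rejects its variant.

Every style will have its own unrelated cartons. Three quantities will be derived per student and style:

- Discrimination equals P(similar | variant) − P(similar | unrelated). This alone determines the ranking, through a repeated-measures comparison.
- Recognition equals P(old | identical) − P(old | unrelated).
- Corrected rejection equals P(new | variant) − P(new | identical) and is descriptive only.

The grounds for this choice come from immediate memory for scenes in young adults, so transfer to packaging is uncertain. We will therefore display the discrimination and rejection rankings together, as they may run in opposite directions. We will also examine how often identical cartons are called "similar", since a high rate would suggest that the answer is expressing doubt.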